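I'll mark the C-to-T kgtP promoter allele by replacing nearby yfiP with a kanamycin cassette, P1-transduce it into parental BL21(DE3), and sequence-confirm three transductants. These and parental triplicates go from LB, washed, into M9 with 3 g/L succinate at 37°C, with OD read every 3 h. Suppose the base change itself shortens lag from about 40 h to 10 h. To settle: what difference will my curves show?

The three transductants should begin growing at about 10 h and the parental cultures at about 40 h. That gap of roughly 30 h spans ten readings, and the transductants may well reach their plateau before the parent starts to rise.

The transductants also carry the kanamycin cassette and lack yfiP, so could either mimic or hide the effect? It would have to shift the lag by tens of hours. YfiP is a tRNA-modifying enzyme with no evident role in succinate uptake, and the cassette sits several genes away from the kgtP promoter. A marker's usual small growth cost would not cancel a fourfold change in lag. P1 replaces only a local stretch of chromosome, and an incidental change in one clone would appear as disagreement among the three. Both groups share the LB preculture and wash.

I therefore expect two clearly separated sets of curves, with each lag resolved to about one 3 h interval and probably more scatter among the late-starting parental cultures.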